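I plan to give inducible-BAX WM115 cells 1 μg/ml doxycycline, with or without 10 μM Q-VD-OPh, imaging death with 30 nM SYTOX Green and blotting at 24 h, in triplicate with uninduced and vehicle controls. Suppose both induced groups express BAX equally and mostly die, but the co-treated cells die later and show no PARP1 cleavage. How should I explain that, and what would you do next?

Consider what one of your cells goes through. Over the first several hours, BAX accumulates and permeabilises the outer mitochondrial membranes, releasing cytochrome c and SMAC. Without inhibitor, caspases activate within minutes, cleave PARP1 and dismantle the cell, and SYTOX enters later when the plasma membrane fails. With Q-VD-OPh, the cell suffers the same mitochondrial damage but is spared that rapid demolition. It lives on glycolysis for a while as respiration deteriorates and BAX keeps attacking any intact mitochondria, and eventually it loses membrane integrity.

Could the inhibitor itself be killing it? Q-VD-OPh is generally well tolerated at 10 μM, and it would have to kill most of the culture to explain your result, which uninduced cells given the inhibitor would readily reveal. Caspase inhibition can favour necroptosis, but that requires RIPK3, which melanoma lines often lack, and Q-VD-OPh promotes it less readily than zVAD does. Mitochondrial damage is already a sufficient explanation.

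The other question is whether caspases are still blocked when the cell dies. Q-VD-OPh is fairly stable and binds irreversibly, and intact PARP1 supports effective inhibition at 24 h. If most deaths occur well after that, a later blot including floating cells would cover the gap.

I would explain this as caspase-independent death following BAX-driven mitochondrial permeabilisation: caspases set the speed and form of death, but the cell is committed upstream of them. Next, I would confirm cytochrome c release and loss of TMRE signal before SYTOX entry in co-treated cells, and check that cleaved caspase-3 activity remains absent when they die. Then wash out the drugs and measure colony formation, where I would expect little rescue. Blocking permeabilisation with BCL-xL, or inducing a pore-defective BAX, should preserve survival, while APAF1 or caspase-9 knockout should reproduce the delayed death without the inhibitor.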